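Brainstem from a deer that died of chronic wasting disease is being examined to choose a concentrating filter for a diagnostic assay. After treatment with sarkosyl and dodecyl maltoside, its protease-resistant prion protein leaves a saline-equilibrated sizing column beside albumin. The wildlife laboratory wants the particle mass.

Such a peak can form when particles stick to resin until trailing micelles dislodge them. Their position then reflects the micelles, as may their light scattering, so neither establishes particle mass. Sedimentation needs no resin. Therefore, spin the load and peak through velocity gradients with monomer and size markers, and report that bound. Late-disease, protease-resistant rodent prions mostly weigh hundreds of kilodaltons to megadaltons, although early or freshly amplified material can be mainly small oligomers. The mechanism is inferred and laboratories report mixed results, so check whether these deer particles actually outrun albumin.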